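A gene therapist would assume that a small fraction of the customary vector dose does little. Yet when the aim is a few vascular malformations in newborn mouse brains, such a dose produces dozens. Customary doses must reach many cells, whereas lesions need only rare events, and young vessels may be especially susceptible.

Immunologists, remembering how macaques reject vector-delivered HIV antibodies, expect the same of part-mouse antibodies. These can nevertheless work for months, possibly because the HIV antibodies are unusually mutated. Both forecasts preserve a peculiarity of their source.

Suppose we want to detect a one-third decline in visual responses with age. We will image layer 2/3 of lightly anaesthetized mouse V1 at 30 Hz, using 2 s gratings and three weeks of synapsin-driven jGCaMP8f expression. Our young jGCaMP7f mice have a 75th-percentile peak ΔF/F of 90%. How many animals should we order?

Here too the expected effect comes from a different class, and will inherit that class's scale. The older indicator is the customary dose or the HIV antibody. It promises a 30-point decline where about 12 is realistic, so the study could be too small unless scatter shrinks proportionately.

Under these conditions jGCaMP8f gives about 0.4 times the peak of jGCaMP7f, despite responding more strongly to single spikes. Brief peaks slip between frames, and signals probably accumulate less during spike trains. Plan around a young baseline of 35%. Image several young jGCaMP8f mice with the same gratings and frame rate, and use their mean and between-animal standard deviation to calculate the order.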